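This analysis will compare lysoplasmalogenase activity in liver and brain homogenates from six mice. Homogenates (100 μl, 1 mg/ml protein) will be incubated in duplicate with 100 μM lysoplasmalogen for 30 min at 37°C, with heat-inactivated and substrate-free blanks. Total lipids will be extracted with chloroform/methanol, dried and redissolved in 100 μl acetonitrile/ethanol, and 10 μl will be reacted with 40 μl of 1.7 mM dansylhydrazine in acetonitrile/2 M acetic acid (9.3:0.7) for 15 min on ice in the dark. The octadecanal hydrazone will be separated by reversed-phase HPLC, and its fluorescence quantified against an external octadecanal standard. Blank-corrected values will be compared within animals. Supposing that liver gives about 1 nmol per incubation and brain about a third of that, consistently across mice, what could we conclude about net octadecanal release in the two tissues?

Let's start with what reaches the labelling tube. We take a tenth of the extract, so liver supplies about 0.1 nmol of aldehyde against 68 nmol of dansylhydrazine. Could accompanying lipids spoil calibration against a pure standard? We have roughly a few micrograms to ten micrograms of lipid, mostly esters that barely react with hydrazine under these conditions. Reactive carbonyls should be far too scarce to exhaust the reagent, and HPLC separates the product from most other material. To erase the difference, brain extract would have to cut recovery or labelling threefold relative to liver, which is unlikely at this loading.

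Next we consider brain's abundant plasmalogens, which acid can cleave to aldehydes. About 0.1 M acetic acid for 15 minutes on ice is mild, and our blanks contain the same tissue lipids. The heated blank also covers chemical cleavage of added substrate. We should use the blanks without subtracting their shared background twice.

We can conclude that liver gives about three times the net octadecanal release of brain under these conditions. With 0.1 mg protein and 30 minutes, that is roughly 0.33 versus 0.11 nmol/min/mg, averaged over the incubation, with liver's product equalling about 10% of the substrate. These figures describe aldehyde remaining after any further metabolism, and a spiked extract would refine their absolute values.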